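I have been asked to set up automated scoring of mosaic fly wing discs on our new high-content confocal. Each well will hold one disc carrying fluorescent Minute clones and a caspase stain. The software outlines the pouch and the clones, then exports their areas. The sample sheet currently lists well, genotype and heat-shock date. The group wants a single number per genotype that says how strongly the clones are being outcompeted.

The obvious move is to average coverage over all wells of a genotype. But Minute coverage runs far lower in males, so my average would partly report who got dissected, however good the segmentation is.

I need larvae sexed before dissection and a sex column on the sheet. I will compare loser area over pouch area only against controls of matching sex and heat shock. I also need a second number, the apoptotic fraction of losers within 8 µm of winners across the full stack. That tracks competitive death and shows no detectable sex difference.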